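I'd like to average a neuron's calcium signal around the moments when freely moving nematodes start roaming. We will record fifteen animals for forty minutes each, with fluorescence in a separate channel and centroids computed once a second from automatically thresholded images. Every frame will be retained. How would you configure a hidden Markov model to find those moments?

Be careful about what you declare to the model before it sees any data, since it will honour a false declaration by adjusting something else. A crystallographer who labels manganese as zinc gets a respectable fit, with the error hidden in an apparently underfilled metal site.

For you, the declaration is the scatter within each state, and the adjustment falls on the onsets. Declare it Gaussian, even after a log-like transform, and single thresholding glitches will force transitions. Averaging around those false onsets would dilute a real calcium response.

Choose Student's t emissions with five degrees of freedom. Fit with one covariance for both states and switching fixed near 1/86,400 per frame, then allow one unconstrained pass. Leave out turning angle, which mostly records reversals, and flag those directly. Alongside speed, keep acceleration, because the two covary in dwelling worms. Calculate it as |v₂−v₁|/Δt for successive velocities, or |v₂+v₁|/Δt at a reversal, and asinh-transform both features after dividing by their noise.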